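A microscopist might reasonably expect a purified fraction of single ribosomes to remain single. In certain bacteria, however, that fraction shows plentiful pairs after dialysis, probably because ribosomes bearing a coupling protein go on collecting vacant partners. It therefore makes a misleading pair-free baseline.

A binding assay can lose its baseline too. A shortened protein, measured before hours of cold incubation in cell extract, may then be destroyed, possibly by the cell's disposal machinery. Its absence is read as weak binding. The mechanisms differ, but each error comes from trusting an early description of a mixture that is still changing.

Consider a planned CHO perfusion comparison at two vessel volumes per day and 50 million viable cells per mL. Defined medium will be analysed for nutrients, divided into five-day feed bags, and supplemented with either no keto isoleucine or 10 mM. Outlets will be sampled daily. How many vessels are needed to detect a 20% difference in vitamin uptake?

The nutrient analysis is the early description here, since it precedes both supplementation and storage. Anything lost afterwards inflates uptake. If an inlet taken as 100 units is really 50, and the outlet is 25, uptake appears three times its true value. More vessels would only make that error more convincing.

Riboflavin is particularly exposed. Keto isoleucine can deplete it in fresh medium, whereas thiamine is essentially spared. The size and rate are too poorly known for a standard correction, so measure riboflavin in each finished medium across the five days, using a labelled standard. Calculate uptake as q = D × (Cin − Cout)/Xv, where D is perfusion rate, Xv is viable cell density, and the concentrations are each vessel's own measured inlet and outlet. Subtract chemical loss estimated under cell-free vessel conditions, and choose the number of vessels from the scatter of these corrected values in a pilot.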